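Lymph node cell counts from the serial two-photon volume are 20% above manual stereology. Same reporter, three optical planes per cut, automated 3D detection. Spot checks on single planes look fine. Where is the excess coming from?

Most likely the same cells are being counted twice in z, either in neighbouring optical planes or on both sides of a cut. Each detection would look correct on its own plane, which is why your spot checks pass.

To test this, find pairs of detections in adjacent planes within about 3 µm of each other in xy. Count them separately for planes 1 and 2, planes 2 and 3, and plane 3 and the next cut's plane 1. Lymph nodes are crowded, so estimate chance pairing by repeating with one plane shifted by 30 µm.

An excess at all three transitions means the detector is splitting cells. Check that its z spacing matches the acquisition, then increase the axial smoothing or merging distance, allowing for cells looking longer in z. An excess mainly across cuts suggests overlapping depths or a lateral jump between sections. Realign those, widening the pair search if necessary, then merge duplicates or drop the redundant plane. Tune against a few hand-annotated 3D subvolumes so that you do not fuse real neighbours.

If there are few duplicates, check for autofluorescent macrophages, which a person may reject but a detector accepts. They tend to cluster in the sinuses, medulla and germinal centres and are bright in several channels, so a channel ratio filter removes most of them.

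If the detector matches your 3D annotations, look at the stereology. Lost caps, inadequate guard zones or using nominal rather than measured section thickness can all bias it. Compare total cells within the same anatomical boundaries, because shrinkage alone can shift densities by 20%.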